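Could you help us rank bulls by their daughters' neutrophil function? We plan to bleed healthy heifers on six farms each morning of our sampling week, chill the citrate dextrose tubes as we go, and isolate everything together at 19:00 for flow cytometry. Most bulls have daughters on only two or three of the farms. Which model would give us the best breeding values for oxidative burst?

Change the collection before choosing a model. Chilled neutrophils become apoptotic within hours in citrate dextrose or EDTA, and burst is reduced by about six hours. Bulls represented on early stops could rank poorly because their daughters' blood waited longest.

Send a courier from each farm, or isolate there, so that isolation starts within three hours of that farm's first bleed. Subtract packing, travel, handover and a margin to get your bleeding time. Balance and record delays across sires. This limit is approximate, so check immediate against delayed paired tubes using annexin V and propidium iodide.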